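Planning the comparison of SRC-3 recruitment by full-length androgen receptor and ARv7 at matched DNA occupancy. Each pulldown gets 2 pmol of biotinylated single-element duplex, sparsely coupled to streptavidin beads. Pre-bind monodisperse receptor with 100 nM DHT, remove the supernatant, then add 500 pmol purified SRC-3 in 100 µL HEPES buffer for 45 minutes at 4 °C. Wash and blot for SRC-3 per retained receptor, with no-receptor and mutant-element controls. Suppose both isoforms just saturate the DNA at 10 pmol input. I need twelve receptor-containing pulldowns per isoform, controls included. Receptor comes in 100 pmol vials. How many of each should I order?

Twelve pulldowns at 10 pmol come to 120 pmol of each isoform, so one vial falls short and two leave 80 pmol spare. That holds unless something forces me to raise the input or scale up the reactions.

Would I need more material to see recruitment? Two pmol of element holds at most about 4 pmol of receptor as dimers, which is roughly 440 ng of full-length protein or 300 ng of ARv7. If only one complex in twenty keeps an SRC-3 through the washes, I have 0.1 pmol, about 16 ng, which a decent antibody should detect. SRC-3 goes in at 5 µM, a 250-fold excess over DNA, so binding will not deplete it either. I see no reason to scale up.

Some receptor will leave the DNA once I remove the supernatant, and the isoforms may leave at different rates. But extra input would be discarded with that same supernatant, so buying more cannot prevent it. I am already measuring SRC-3 per retained receptor, and the blot will show whether occupancy has drifted apart. With sparse single elements, the remaining complexes should behave largely independently of their neighbours.

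The hormone is the closest call. If I pre-bind in 100 µL, 100 nM DHT supplies 10 pmol, only one equivalent for the full-length receptor, while ARv7 has no pocket to fill. Still, my saturating input is defined under those binding conditions, and any ligand shortfall would call for more DHT rather than more protein. Bound DHT leaves over many hours in the cold, so little should be lost in 45 minutes.

The mutant-element controls are already among my twelve, and the no-receptor controls use none. Even losing 15 percent to tubes and pipetting leaves 170 pmol, enough for five repeats beyond the planned set. I am confident that is sufficient, so I will order two vials of full-length receptor and two of ARv7, four in all.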